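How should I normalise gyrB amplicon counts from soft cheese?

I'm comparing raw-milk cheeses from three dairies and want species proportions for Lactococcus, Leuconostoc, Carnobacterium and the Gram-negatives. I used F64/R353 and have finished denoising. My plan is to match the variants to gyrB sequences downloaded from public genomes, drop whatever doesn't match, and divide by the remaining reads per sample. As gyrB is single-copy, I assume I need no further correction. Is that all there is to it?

Add parE to your database and sum its reads with the gyrB reads for each species. Your proportion is then that sum over all gyrB and parE reads in the cheese sample.

Your primers amplify this paralogue in Firmicutes, often far more than the intended target. Something like 70–95% of your Carnobacterium reads and 60–90% of your Leuconostoc reads could be in the pile you meant to drop. Proteobacteria give only gyrB, so they would gain share at those genera's expense. Resist dividing by two afterwards, as the species that mostly give parE aren't generally overestimated by summing.

For the database, take both genes from a few genomes of each species, cut them to the amplified region, and label them. Classify against everything together, and let the distances among references determine your cutoffs.

I can't promise identical shares in cheese isolates, so calculate parE / (gyrB + parE) per species and see whether it holds steady across samples. Also sequence a mock and get 16S on a few cheeses. Even summed counts are rough, and can overstate Lactococcus and understate Leuconostoc.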